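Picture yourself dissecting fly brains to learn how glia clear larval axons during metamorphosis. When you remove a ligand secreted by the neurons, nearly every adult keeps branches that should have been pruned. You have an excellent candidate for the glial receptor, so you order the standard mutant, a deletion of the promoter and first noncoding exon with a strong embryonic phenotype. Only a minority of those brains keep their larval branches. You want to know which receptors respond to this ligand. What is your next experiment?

Find out whether those flies still make the receptor. Their coding sequence survives, and a trickle of protein may support pruning even though it fails the embryo. The classic draper Δ5 allele leaks in this way. Blot pupal brains beside wild type and, if you have one, a confirmed null. If doubt remains, delete the coding region and verify that the protein is gone. Now score both alleles, the ligand null and wild type together. Go looking for a second receptor only if your true null is still milder than losing the ligand.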